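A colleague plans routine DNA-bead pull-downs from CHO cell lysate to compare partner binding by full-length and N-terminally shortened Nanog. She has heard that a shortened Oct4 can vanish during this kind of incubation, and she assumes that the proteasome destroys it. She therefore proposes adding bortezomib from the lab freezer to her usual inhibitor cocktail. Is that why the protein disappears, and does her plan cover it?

Oct4 missing its first 130 residues does appear to be lost from Expi293F lysate during bead incubation, and MG-132 appears to prevent this. The proteasome is only one possible cause, because MG-132 also inhibits calpains and cathepsins, so bortezomib might miss the responsible enzyme. Nanog in CHO lysate is untested, but a lost construct would resemble a poor binder and the precaution is cheap. She should use MG-132 itself, adding 20 µg/mL with her cocktail to every lysate and binding buffer before the beads, and normalize bound partner to its input.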